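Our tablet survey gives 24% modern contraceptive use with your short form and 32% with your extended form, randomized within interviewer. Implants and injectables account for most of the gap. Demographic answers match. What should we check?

Check first whether the short form asks about methods only after a yes to a general question such as "are you doing anything to avoid pregnancy?", while the extended form names each method to everyone. That is my best bet, because naming methods can raise reported implant and injectable use enough to explain your gap. Women with an implant or an injection given weeks ago may not think of themselves as currently doing anything, or may hesitate to volunteer it. This doesn't hold everywhere, and prompts can also draw false yeses, so confirm it in your own data. Randomization and matching demographics make interviewer or sample differences unlikely.

If the extended form also has the general question, recalculate its prevalence using only the methods women volunteered before the list. A fall to about 24% would largely settle where the gap arises. Then work through these causes, likeliest first:

- The short form misses real users. Look for women who said no initially, or named only a traditional method, but said yes to a named modern one. Fix it by reading the list to every nonpregnant woman.
- The extended form counts past use. Check that the translation clearly means now, and look at dates. Three-month injections given over about four months ago have lapsed, and implants last three to five years unless removed. Add date and removal questions if they are missing, and see whether a few interviewers account for the extra yeses.
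- A skip or recode drops answers. Enter dummy implant and injectable users on both forms and follow them through to your final table. This takes under an hour, and a recoding error can be repaired from the raw export.

Also put a confidence interval on the gap. With only 200 women per form, eight points could be chance, whereas with 1,000 that is very unlikely.

If the data don't separate these, have a different interviewer revisit 50 to 100 short-form nonusers privately, asking method by method about use at the first interview and checking health cards where offered. You would expect about one in ten to be a missed user if the short form explains the whole gap.

Meanwhile, don't pool the forms. If the dates hold up, report the extended estimate and use its contraception questions for everyone.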